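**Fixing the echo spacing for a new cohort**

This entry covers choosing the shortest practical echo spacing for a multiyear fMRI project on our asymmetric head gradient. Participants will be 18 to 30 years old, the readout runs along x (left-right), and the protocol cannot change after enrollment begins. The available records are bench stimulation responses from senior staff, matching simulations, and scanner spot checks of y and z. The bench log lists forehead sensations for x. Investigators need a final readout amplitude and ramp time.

The usual approach is to take 20% off the bench thresholds and choose the fastest readout that fits. However, the facial axis can fall by a third or more in the scanner, despite reassuring simulations and checks on other axes. The frozen protocol could then stimulate many participants.

1. Book scanner time for x first, because the echo spacing depends on it.
2. Recruit 20–30 people across ages 18 to 30. Individuals differ more than twofold, and older staff tend to have higher thresholds, particularly on x.
3. Use the project's RF coil at its deepest working position, and measure the glabella's offset from isocenter on localizers. An unnoticed centimeter footward can add about 20 mT/m.
4. At several rise times, increase amplitude until it is felt, refine in small steps, and note where. Repeat at 2 and 4 cm footward, since the figures above derive from one coil and our slope may differ.
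5. Fit logit(P) = β0 + β1τ + β2G + Σ(aₖ + bₖτ)φₖ. Here P is stimulation probability, τ and G are zero-to-peak rise time and amplitude, and φₖ includes mean-centered age and axial offset. Keep people who felt nothing at the hardware maximum, because dropping them biases thresholds downward.
6. Compare bench and scanner data at matched age and position before pooling. Divide any remaining gap by the position slope to see whether a plausible displacement explains it.
7. Calculate G50 = −[β0 + β1τ + Σ(aₖ + bₖτ)φₖ]/β2 for the youngest intended age and deepest position. Set the limit below it, since half of such participants feel stimulation at G50.
8. Select the shortest echo spacing whose amplitude and ramp respect that limit. Deliberate, image-confirmed footward placement can buy speed, but distortion and resolution loss become limiting past about 2 cm.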